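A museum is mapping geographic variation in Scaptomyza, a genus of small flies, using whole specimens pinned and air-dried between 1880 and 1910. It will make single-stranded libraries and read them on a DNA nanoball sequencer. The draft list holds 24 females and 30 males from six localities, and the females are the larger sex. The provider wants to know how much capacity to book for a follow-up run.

A library can contain only the molecules that outlasted decay, whatever machine reads it. Write usable DNA as starting amount times surviving fraction.

The first term grows with body mass, which suggests backing big specimens. The second shrinks with time spent moist, and that time plausibly grows with mass too. If doubling the mass cuts survival by more than half, the bigger fly ends up poorer, and identical storage cannot close the gap. Tiny dried flies appear to behave this way, and a 1 mg male can still furnish a good genome. The plan follows from that.

1. Substitute males wherever the question allows, accepting a single X at half depth.
2. Estimate weak libraries as W = F × f + M × m, where F and M count females and males. Start with f between 1/3 and 1/2 and m at 1/10. The draft list gives 8 to 12 females plus 3 males, so book 11 to 15 top-ups, about three quarters for females.
3. Extract by standing each intact fly, unshaken, in lysis buffer with proteinase K at 56°C for two hours. Surviving fragments are near 50 bp, so paired 50 bp reads are enough.
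4. Because survival cannot be seen from outside, begin with a small run. Rebalance on mapped fraction, duplication and insert length, which says more about eventual breadth than depth.
5. After the main run, mark genomes short of 10× depth or 80% breadth. Resequence those whose unique molecules are not exhausted. For persistent cases, keep the most frequent base at each site as one allele.
6. Since old DNA also deaminates, compare the A/T share of single-genome variants with that in modern relatives. If it is raised, omit them from analyses sensitive to rare alleles.

The drying explanation is unproven, support comes from limited Drosophila material, and laboratories have had mixed outcomes. Test it here by confirming sex from X to autosomal depth, about 1 for females and 0.5 for males, and comparing autosomal quality between sexes within each collection. Then replace f and m with your own values.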